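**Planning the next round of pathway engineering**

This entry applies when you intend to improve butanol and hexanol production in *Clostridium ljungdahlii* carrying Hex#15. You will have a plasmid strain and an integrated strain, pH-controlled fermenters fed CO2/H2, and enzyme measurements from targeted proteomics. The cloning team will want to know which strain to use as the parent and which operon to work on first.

1. **Locate each strain's plateau in a pilot.** Track optical density, pH and products, because the strains may finish at different times.
2. **Match gas, pH and antibiotic across parallel triplicates.** Confirm first that both strains are resistant. Dosing only the plasmid strain exaggerates the integrant's advantage.
3. **Harvest in both early exponential and early stationary phase.** This is essential, since totals that look alike early can diverge nearly threefold. Early data alone could commit months of cloning to the poorer parent.
4. **Preserve cells and supernatant.** Chill 15–50 mL, spin at 4,000 × g for 10 minutes at 4 °C, and store at −80 °C, so enzymes and products can be paired.
5. **Quantify against peptide standards and sum by operon.** A healthy pathway total can mask a weak operon.
6. **Divide late abundance by early.** A value clearly below one calls for plasmid loss or deletion tests. It does not disqualify a strain, which may still produce well.
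7. **Choose the parent by final titer.** Product is the goal, so hand over the highest producer, and investigate its weakest late operon first.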